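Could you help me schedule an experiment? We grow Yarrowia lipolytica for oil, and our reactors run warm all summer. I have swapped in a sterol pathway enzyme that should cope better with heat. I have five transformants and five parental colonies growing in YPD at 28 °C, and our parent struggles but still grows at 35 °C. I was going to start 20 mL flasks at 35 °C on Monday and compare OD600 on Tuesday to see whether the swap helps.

Reserve the whole week, because Tuesday and even Wednesday could show a tie despite a real benefit. Freshly shifted cells may still depend on components built at 28 °C.

On Monday, start all ten lineages at OD600 0.1 and 35 °C. At the same hour each day, read them and carry (2 / measured OD600) mL into fresh YPD, making 20 mL in total. Finish seven passages, then compare the strains using each lineage's mean 24-hour density over the last three. The timing is uncertain for Yarrowia, so keep transferring if your daily plot has not flattened.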